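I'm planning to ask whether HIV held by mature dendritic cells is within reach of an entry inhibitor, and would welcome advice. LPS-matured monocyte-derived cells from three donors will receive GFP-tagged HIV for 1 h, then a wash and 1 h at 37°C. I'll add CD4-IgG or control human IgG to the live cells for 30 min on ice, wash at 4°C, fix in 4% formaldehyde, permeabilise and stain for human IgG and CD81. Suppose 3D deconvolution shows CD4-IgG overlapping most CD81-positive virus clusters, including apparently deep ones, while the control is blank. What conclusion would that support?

The interpretation rests on when CD4-IgG could have reached the virus. Uptake into closed vesicles during labelling would mislead you, but endocytosis and vesicle fusion are essentially arrested on ice, and a protein this large cannot cross intact membranes. To label most clusters, residual uptake would have to deliver substantial probe to compartments loaded earlier, all within 30 cold minutes. That is very unlikely if the cells stay chilled until fixed. Permeabilisation then admits the detecting antibody, but free CD4-IgG has already been washed away.

Binding to something other than Env is the other consideration. Dendritic cells carry Fc receptors, but your blank human IgG control argues against that explanation. CD4 also binds MHC class II, although so weakly that it should contribute little after washing. Virus-free cells would provide a simple confirmation.

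Your result would support the conclusion that most CD81-positive virus clusters are accessible to an entry inhibitor from outside the cell at this time point. The apparently deep clusters are best explained as pockets of folded plasma membrane that remain connected to the surface. Those connections can be too narrow to resolve by deconvolution, so apparent depth does not imply enclosure.

I would report the fraction of clusters labelled for each donor. Overlap does not show that every virion in a cluster is bound, and the unlabelled minority could be sealed off. Showing that this access actually blocks transmission would take a transfer assay, but your design answers the question of reach.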